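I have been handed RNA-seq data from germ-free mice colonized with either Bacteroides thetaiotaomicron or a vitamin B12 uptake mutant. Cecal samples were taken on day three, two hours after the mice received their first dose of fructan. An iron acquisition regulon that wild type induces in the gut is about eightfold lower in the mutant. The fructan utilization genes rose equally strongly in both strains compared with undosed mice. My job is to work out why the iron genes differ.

Could this mutant simply be unable to switch anything on? That would concern me if all I had were normal ribosomal and stringent-response transcripts, and I would then induce an unrelated reporter in the mice. But the fructan genes responded normally to a fresh stimulus, in the host, at the time of sampling. General shutdown is therefore unlikely, and I can go straight to the usual follow-up. I will delete the iron regulon's repressor in both backgrounds, measure a target in culture and in mice, and complement the transporter. Local iron availability also remains a possible explanation.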